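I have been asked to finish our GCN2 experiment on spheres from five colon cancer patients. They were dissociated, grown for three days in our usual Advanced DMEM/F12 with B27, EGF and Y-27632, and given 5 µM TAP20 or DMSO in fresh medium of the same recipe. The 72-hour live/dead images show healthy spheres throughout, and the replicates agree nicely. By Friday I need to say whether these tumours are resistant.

My first thought is that the medium is too rich. But compact spheres create their own nutrient gradients, so their cores can need GCN2 anyway. The likelier problem is Y-27632. We add it to prevent death, and it can erase this very killing. Every replicate contained it, so their agreement cannot reassure me.

The evidence for masking is thin and labs' results are mixed, so I'll test it myself. I'll form spheres for three days, wash them, and give each culture vehicle or TAP20, each with and without Y-27632. Withdrawal alone must leave viability, size and compaction comparable.

At 72 hours I'll score dead-cell fluorescence separately in core and rim as integrated density − (object area × mean background), comparing each drug arm with its own vehicle. Killing only after withdrawal means masking, and I'll confirm apoptosis with cleaved caspase-3.

I also need TP53 genotypes and a responsive wild-type control, since killing seems to require functional p53. If everything stays negative, I'll check that TAP20 blocks starvation-induced ATF4. Glutamine restriction would only be exploratory, because inhibition might then kill or protect.

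Friday's report will read, “No killing detected in the presence of Y-27632; sensitivity undetermined.”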